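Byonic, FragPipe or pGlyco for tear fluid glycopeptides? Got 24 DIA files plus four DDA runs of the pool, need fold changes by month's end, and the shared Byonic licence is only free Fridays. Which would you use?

I'd use FragPipe, with Skyline for the DIA quantification. It is fast, free for academic use, and lets you repeat a search any day of the week. The search engine's main job here is to turn your four DDA runs into a library.

1. Search the DDA files with the glyco-N-HCD workflow, assuming you used HCD and want N-glycans. Use reviewed human proteins plus contaminants, two missed cleavages, and 1% peptide and glycan FDR. Include multiply fucosylated glycans, which are common in tears.
2. Check that lactoferrin, IgA and the polymeric immunoglobulin receptor are well represented. If they aren't, revisit the settings before going further.
3. Build the library in Skyline straight from the search results, since FragPipe 22.0's default glyco-N-DIA export drops glycans without UniMod identifiers. This may avoid the loss, but compare unique peptide-glycan pairs in the search and library to be sure. Try three DIA files first. Quantify on peptide-containing Y ions with a matching precursor trace, and exclude oxonium ions. Glycoforms of one peptide share many fragments, so check that each has the right peak.
4. Process all 24, normalise, and test log2 intensities in limma or MSstats with multiple-testing correction. Keep glycoforms separate, and also report each one's share of its site's total, since tear flow changes protein abundance.
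5. Inspect the peaks behind your main hits. Two fucoses and one sialic acid differ by only about 1 Da, so a wrong monoisotopic pick can change the assignment.

I'd choose pGlyco3 if glycan assignments look doubtful and you have stepped-energy spectra, though getting its results into a DIA library takes more work. Byonic is the better choice if your lab already has a working Byonic and Skyline routine, or if commercial licensing rules out FragPipe. Otherwise, spend one Friday using it as a second opinion on your top hits. If your windows are narrow, around 3 Th, also search a few DIA files directly, with precursors computed from MS1, to look for glycoforms the library lacks.

Aim to have the three-file trial working this week. If the library is thin because the search found little, add DDA runs of a fractionated pool if you can get instrument time. More runs won't restore glycans dropped at export, so if any remain missing, state that your fold changes cover a subset. If peak picking is the obstacle, curate the best 100 to 200 glycopeptides by hand so that you have defensible fold changes by the deadline.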